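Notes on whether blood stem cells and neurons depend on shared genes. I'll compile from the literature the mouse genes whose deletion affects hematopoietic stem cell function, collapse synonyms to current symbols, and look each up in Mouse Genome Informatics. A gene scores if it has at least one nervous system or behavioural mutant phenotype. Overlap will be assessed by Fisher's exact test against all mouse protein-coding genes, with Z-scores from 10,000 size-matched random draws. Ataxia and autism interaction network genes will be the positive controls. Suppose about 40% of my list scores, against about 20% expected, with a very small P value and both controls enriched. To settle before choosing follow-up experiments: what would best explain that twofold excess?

Let's follow a gene into our final number. To enter our list, it must have been knocked out and studied. To score, it needs a mutant mouse whose nervous system or behaviour someone examined and reported. Every listed gene has already cleared the first hurdle, while thousands of background genes have no phenotyped mutant and count as negatives by default.

How much could that contribute? Roughly, 20% of 22,000 genes gives 4,400 scorers. If only 11,000 to 14,000 have phenotyped mutants, their scoring rate is already about 30 to 40%. That covers half to all of our excess. Our genes are also unusually well studied, often with conditional alleles tested in the brain. The random draws inherit the same background, and the positive controls would be enriched either way.

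Among the true scorers, we also lose the cell of origin: a neural tube defect, brain haemorrhage or sick, inactive mouse can count without any neuronal requirement.

So the likeliest explanation is ascertainment bias, with some general pleiotropy. Before choosing experiments, we should rerun against phenotyped knockout genes matched for publication and allele counts, and compare with lists for other tissues. We should expect the enrichment to shrink substantially or vanish, and pursue only what survives.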